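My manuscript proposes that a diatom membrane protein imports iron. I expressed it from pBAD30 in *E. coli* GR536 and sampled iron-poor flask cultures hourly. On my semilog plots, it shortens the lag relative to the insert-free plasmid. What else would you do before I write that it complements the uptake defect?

I would find out whether the control's long lag is really lysis followed by regrowth. GR536 is a ϕ80 lysogen, and insert-free pBAD30 stimulates killing by that phage. Your gene might help merely by occupying the cloning site.

Set up your two strains alongside GR536 without plasmid and GR536 expressing an inactive version of the protein, in both low and plentiful iron. Hourly semilog curves can conceal the event, so sample every six minutes and inspect the region below OD600 0.25 on a linear axis. Around any stall, collect supernatants from all four strains and compare plaque counts on a ϕ80-sensitive indicator.

An early dip and excess phage with the insert-free plasmid, even when iron is plentiful, would disqualify that control. Use the inactive construct instead, and reduce lysis further by removing the host's resistance cassettes with FLP. Because ϕ80 remains, make sure the replacement grows smoothly, like untransformed cells.

Write "complements" only if your protein retains an advantage specific to iron shortage. Reserve "imports iron" until you have measured uptake.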